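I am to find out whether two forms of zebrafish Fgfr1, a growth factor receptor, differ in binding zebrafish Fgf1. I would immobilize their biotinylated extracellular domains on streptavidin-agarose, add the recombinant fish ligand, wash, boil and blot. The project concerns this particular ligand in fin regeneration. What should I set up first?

I should test the fish ligand on empty resin first, at my planned dose and washes, beside input standards and receptor-loaded beads. Recombinant FGF1 binds streptavidin-agarose strongly in pull-downs of FGFR1 from human cells. I cannot assume the fish protein does, but if so, both receptors would look like binders regardless. The usual substitute, FGF2, would not answer my question. If it sticks, I will try other blocking, washes or supports and retest. Once empty resin retains far less than receptor beads, I will subtract that background and compare binding per captured receptor.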